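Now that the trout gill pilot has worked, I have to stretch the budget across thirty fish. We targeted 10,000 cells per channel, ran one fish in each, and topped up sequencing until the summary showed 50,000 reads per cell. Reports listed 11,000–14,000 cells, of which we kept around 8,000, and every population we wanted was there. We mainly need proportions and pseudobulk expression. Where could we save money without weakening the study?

I'd pool fish, because channels and library preparation are the easiest costs to cut while keeping all thirty replicates.

1. Put three fish in each channel and target 20,000 cells, if your chemistry supports it. Ten channels should give roughly 4,000 to 5,000 usable cells per fish, so a population at 2% still contributes 80 to 100 cells. Use two fish per channel if rarer populations matter.

2. Separate the fish by natural SNPs using souporcell or Vireo, which also identify doublets between fish. Keep fin clips for genotyping so you can link each genotype to its fish and treatment. Test one pool first, since relatedness and trout's duplicated genome can complicate assignment. Clonal lines would need sample tags or on-chip multiplexing.

3. Aim for 20,000 to 25,000 read pairs per targeted cell and order a fixed total. Your top-ups counted barcodes you later discarded, so you bought about 70,000 to 90,000 reads per retained cell.

Before committing, downsample the pilot to 4,000 cells per fish at the lower depth and confirm that proportions and pseudobulk profiles hold. Also inspect the discarded barcodes, because if many are erythrocytes, better perfusion would free up capacity. A separate low-UMI peak with no markers of its own instead suggests that Cell Ranger called empty droplets as cells, which would explain the counts above target.

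Mix treatments within pools, and count each suspension separately so that one fish doesn't dominate.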